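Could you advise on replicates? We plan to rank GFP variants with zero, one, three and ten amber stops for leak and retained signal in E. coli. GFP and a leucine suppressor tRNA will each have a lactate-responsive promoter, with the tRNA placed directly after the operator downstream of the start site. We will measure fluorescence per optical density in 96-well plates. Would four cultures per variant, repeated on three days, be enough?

The number depends on there being a signal to compare, and all your stop variants rely on one RNA that is made with a piece of its control region attached. If a molecule works only once its end is correctly formed, such an attachment can inactivate it. Every replicate then inherits the same defect, so averaging doesn't help.

For you, that piece is the operator on the suppressor's 5′ end. Although RNase P clears natural leaders, this particular fusion can leave no detectable suppression, for reasons still unexplained. Your stop-free control would induce, while the other variants would sit near background in both conditions. The analysis would report excellent leak reduction and almost no retention, and you might decide that even one stop is too costly.

Schedule a rebuild ahead of the ranking. Without moving the operator, put a hammerhead ribozyme between it and the mature tRNA, since self-cleavage immediately before the tRNA's first nucleotide brings the activity back. Pair the ribozyme's 5′ arm with the first several tRNA bases, allow no scar at the join, and end with a processable trailer and a terminator. Then run a pilot plate using the one-stop reporter, with and without the ribozyme and with and without lactate. Include a constitutive suppressor and reporter-free cells. Once the induced ribozyme construct is clearly above background, use its variation between cultures to judge whether four per day will do.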